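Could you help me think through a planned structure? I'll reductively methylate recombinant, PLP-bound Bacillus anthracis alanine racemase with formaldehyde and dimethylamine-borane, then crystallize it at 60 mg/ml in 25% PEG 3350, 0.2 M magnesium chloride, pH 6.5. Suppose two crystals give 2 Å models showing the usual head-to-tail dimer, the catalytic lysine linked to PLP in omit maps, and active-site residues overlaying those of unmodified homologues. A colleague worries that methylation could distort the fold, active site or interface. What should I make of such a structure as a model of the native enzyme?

Your colleague's worry is best sized by what the modification changes. Dimethylation adds two small groups to accessible amines while largely preserving their positive charge. Most targets are flexible surface lysines, so the usual effect is on solubility and crystal contacts. Distorting the fold or dimer would generally require modifying a lysine in a crucial, tightly packed contact.

Your comparison would expose that. The homologues differ in sequence and crystallization conditions, but they are unmethylated, so there is no shared modification artefact hiding in the overlay. Methylation would have to cancel a real species difference almost exactly to create false agreement, which is implausible. Both subunits also contribute to each active site, including the catalytic lysine from one and the catalytic tyrosine from the other, so matching geometry is a sensitive check on the interface. Your two crystals share the modification, making the homologues the stronger evidence here.

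The more specific risk is at the catalytic lysine. Its linkage to PLP should protect it from methylation, and continuous omit density shows that the link survives in most molecules. At 2 Å you might not distinguish the native aldimine from a borane-reduced link, but that would be a very local change, important for activity rather than architecture. Retained absorbance near 420 nm would check it if you intend to discuss cofactor chemistry.

I would accept the structure as a good model of the native fold, dimer and active-site arrangement. Report the methylation, build dimethyllysines where the density supports them, and avoid interpreting their surface conformations or lattice contacts as native features. You do not need an unmethylated structure to support those main conclusions.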